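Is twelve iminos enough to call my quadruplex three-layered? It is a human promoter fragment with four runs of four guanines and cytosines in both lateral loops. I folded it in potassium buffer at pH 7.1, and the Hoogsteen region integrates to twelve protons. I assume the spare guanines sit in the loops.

Not yet. A loop C•C pair stacked on a fourth quartet can erase its four iminos through protonation exchange near neutrality. Chilling may not stop that motion.

Titrate your folded sample across pH 4.5–9.4, including 5.0 and 5.8, without reannealing. Where imino intensity peaks, divide one conformer's total Hoogsteen area by four times its one-proton area. That quartet count applies at pH 7.1 only if the aromatic fingerprint and conformer ratios persist. The effect is thinly documented, so look for iminos that vanish and return while the rest remain.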